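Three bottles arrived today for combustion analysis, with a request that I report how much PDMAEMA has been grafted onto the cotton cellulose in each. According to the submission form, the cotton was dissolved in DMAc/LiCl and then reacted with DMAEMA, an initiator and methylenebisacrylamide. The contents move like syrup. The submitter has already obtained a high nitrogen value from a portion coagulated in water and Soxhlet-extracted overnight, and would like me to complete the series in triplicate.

My analyzer counts nitrogen wherever it sits, including in crosslinked PDMAEMA microgel that never joined the cotton. Coagulation buries those insoluble beads, and a Soxhlet leaves them there. They could supply most of that high value, which triplicates would merely reproduce.

The important work therefore comes before any water. The beads are around 30 µm wide, so I will look for them under dark field, dilute each syrup fivefold in DMAc/LiCl (6.6 wt% salt), and sediment them for 10 minutes at 1,450 × g. After filtering the liquid through a 10–16 µm frit, I can coagulate it in excess water. DMAc contains nitrogen too, so I will soak the solid for five days, renewing the water every second day, and vacuum-dry it to constant weight.

An unseparated portion, washed identically, will show the bias in nitrogen, for which I have no established figure. I will also check the washed sediment by infrared, since absorption at 897 cm⁻¹ would mean lost cellulose. My report will say that the remaining nitrogen may include fine gel or trapped chains.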